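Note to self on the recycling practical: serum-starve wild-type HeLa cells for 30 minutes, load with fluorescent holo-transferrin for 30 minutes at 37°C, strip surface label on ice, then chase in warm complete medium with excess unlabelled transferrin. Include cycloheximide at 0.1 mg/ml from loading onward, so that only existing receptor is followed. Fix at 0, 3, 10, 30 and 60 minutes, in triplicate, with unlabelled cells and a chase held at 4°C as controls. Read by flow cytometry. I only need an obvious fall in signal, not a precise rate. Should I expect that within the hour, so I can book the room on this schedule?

A 30-minute load fills the early and recycling endosomes of HeLa cells with transferrin. Once the cells are warm again, it returns to the surface and is released, typically with a half-time of around ten to twenty minutes. An hour therefore spans several half-times, and the excess unlabelled transferrin prevents meaningful recapture of the label.

The late samples will also have spent longer in cycloheximide than the zero sample, about 90 minutes against 30. That would matter if recycling needed fresh protein synthesis, but the receptor lasts many hours and the trafficking machinery is already in place. They will have had longer in serum too, which can shift trafficking rates somewhat but will not trap transferrin inside. Cell division is far too slow to dilute the signal appreciably, and because flow cytometry measures fluorescence per cell, losing some cells during washes will not imitate recycling.

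Surface label could exaggerate the starting value, but you strip it before any sample is taken. Rewarming from ice may cause a short lag, so the 3-minute point could look much like zero, which matters only for fitting a rate. Little transferrin goes to lysosomes, so retained dye should not mask the decline. The 4°C chase will show how much signal is lost without membrane traffic, and the unlabelled cells establish the floor.

You should expect a visible drop by 10 to 30 minutes and most of the signal above background to be gone by 60, while the cold samples stay bright. Book the room on the schedule as written.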